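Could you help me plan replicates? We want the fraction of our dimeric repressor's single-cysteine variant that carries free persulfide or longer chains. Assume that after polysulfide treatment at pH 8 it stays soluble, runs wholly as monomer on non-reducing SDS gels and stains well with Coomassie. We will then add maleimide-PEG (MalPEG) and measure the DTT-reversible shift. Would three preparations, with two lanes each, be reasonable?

Replication helps only if the reagent reports a form that was already there, since a side reaction would recur in every repeat. Restoring copper to the enzyme SOD1, for instance, can also oxidize its cysteines, leaving a different protein from the one intended.

With MalPEG, the corresponding danger is that polysulfide-linked dimers become PEGylated monomers, probably through bridge cleavage, and inflate the persulfide count. That requires a covalent dimer before labeling. Your treated protein is already monomeric in SDS at that stage, and its lone cysteine cannot form an internal bridge, so the usual reading holds.

Go ahead with three independent preparations. Label each with 1–5 mM MalPEG, give half excess DTT, and run the six samples unboiled on a non-reducing gel. Subtract the PEGylated fraction remaining after DTT from the fraction before it, and report the mean and spread.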